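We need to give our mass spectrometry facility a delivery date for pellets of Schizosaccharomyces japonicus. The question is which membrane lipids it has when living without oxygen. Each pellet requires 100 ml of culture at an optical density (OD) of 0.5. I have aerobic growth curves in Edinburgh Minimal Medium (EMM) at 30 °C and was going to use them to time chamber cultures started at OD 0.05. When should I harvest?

Hold off on the date until you have an anaerobic pilot curve at 30 °C. Your aerobic data cannot tell you whether EMM will deliver those pellets. Although this species can grow anaerobically at about its aerobic pace in EMM at 37 °C, with no sterols supplied, experience with EMM is mixed across labs. Nobody has shown whether temperature or something else is responsible.

Your inoculum matters too. Going from OD 0.05 to 0.5 is only a tenfold increase, so around a tenth of the harvested material would date from growth in air, bringing its lipids along.

Begin with aerated overnight cultures at 30 °C, one in EMM and one in yeast extract with supplements (YES). Preculture each inside the chamber in the corresponding oxygen-purged medium through to the end of exponential phase, then dilute into the flasks you will monitor. Follow both media in air as well. Anaerobic YES should grow, whereas S. pombe, or S. japonicus lacking squalene-hopene cyclase, should stop. If that negative control carries on, check for oxygen before trusting any lipid profile.

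If EMM fails in the chamber despite growth in aerobic EMM and anaerobic YES, move to YES or the tested defined recipe. For that, combine yeast nitrogen base lacking amino acids with 111 mM glucose, and buffer it with 14.7 mM potassium hydrogen phthalate and 15.5 mM disodium hydrogen phosphate. Add 93.75 mg/l adenine and 75 mg/l apiece of uracil, histidine and leucine, even for a prototroph. Leave out ergosterol and Tween 80, which neither medium needs.

From the successful curve, obtain the lag, the plateau and the exponential slope μ of ln(OD) versus time. If OD 0.5 is still exponential, harvest at lag + ln(10)/μ, or about 3.3 doublings after the lag. Add time for both starter stages when booking, and match pellets using cell counts, since anoxia changes cell dimensions.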